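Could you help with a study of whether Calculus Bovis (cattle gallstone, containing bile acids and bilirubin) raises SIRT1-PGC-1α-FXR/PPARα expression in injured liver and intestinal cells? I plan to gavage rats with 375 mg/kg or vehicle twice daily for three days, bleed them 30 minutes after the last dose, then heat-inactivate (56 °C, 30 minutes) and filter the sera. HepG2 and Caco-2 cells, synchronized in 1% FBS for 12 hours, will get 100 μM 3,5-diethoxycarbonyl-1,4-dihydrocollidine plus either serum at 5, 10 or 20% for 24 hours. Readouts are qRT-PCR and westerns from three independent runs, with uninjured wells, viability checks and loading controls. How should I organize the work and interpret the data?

Build the study around comparing drug serum with vehicle serum at the same percentage in injured cells. Consistently higher mRNA and protein in that comparison would show that serum from treated rats raises expression of these pathway components.

Prepare the sera first. Pool several rats per group, process both pools identically, and freeze single-use aliquots protected from light, since bilirubin is photosensitive. Next, confirm in each cell line that the collidine compound (DDC) causes measurable injury while leaving most cells viable, and that 20% rat serum is tolerated. In each independent run, include uninjured cells with vehicle serum, DDC with vehicle serum, and DDC with drug serum at all three percentages, keeping solvent constant. Collect RNA, protein and viability data from parallel wells.

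Analyze each cell line separately, using ΔCt values and normalized band intensities, with serum type and percentage as factors and run as a block. Your sample size is three runs, however many wells you use. First ask whether DDC lowers SIRT1, PGC-1α, FXR and PPARα, and then whether drug serum restores them. An advantage that grows from 5% to 20% would strengthen the case, although a plateau is also reasonable.

Matching the percentages matters because rat serum supplies its own bile acids, lipids and hormones, and the vehicle serum accounts for that background. Heat inactivation should cost you little, since bile acids readily withstand 56 °C and both sera get the same treatment.

If transcripts and proteins rise together and viability improves, you can report increased expression accompanying protection. A rise in mRNA alone supports only a transcript-level effect at 24 hours. To go on to show that SIRT1 drives the other changes, repeat the best serum concentration with SIRT1 inhibition or knockdown.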